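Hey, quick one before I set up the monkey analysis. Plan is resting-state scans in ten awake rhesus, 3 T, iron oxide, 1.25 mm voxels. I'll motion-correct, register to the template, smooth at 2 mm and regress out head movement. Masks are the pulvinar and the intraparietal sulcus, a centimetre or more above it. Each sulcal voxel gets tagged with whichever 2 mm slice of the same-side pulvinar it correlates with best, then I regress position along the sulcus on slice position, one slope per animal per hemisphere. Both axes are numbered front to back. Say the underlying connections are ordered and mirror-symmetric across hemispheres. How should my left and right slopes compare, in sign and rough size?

Reflecting across the midline swaps left and right but leaves front and back alone. If anterior pulvinar pairs with anterior sulcus on one side, I get the same pairing on the other, even though the sulcus runs obliquely.

I do wonder whether each sulcal voxel might simply pick its nearest slice. A 2 mm smoothing kernel has a standard deviation of about 0.85 mm, so a 10 mm gap is nearly twelve of those, and direct mixing is negligible. Broader shared noise could reach that far, but a 2 mm offset from the nearest slice adds only about 0.2 mm of distance. Noise would have to fall off very steeply to outweigh ordered connections.

I also have only roughly three to five slices across the pulvinar. That makes each slope coarse, but it affects both hemispheres equally.

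I'd therefore expect the same sign and roughly the same size, with a left-to-right ratio near one across animals and no sign flip before pooling. Both slopes will be positive if front maps to front, and both negative if the order is reversed.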